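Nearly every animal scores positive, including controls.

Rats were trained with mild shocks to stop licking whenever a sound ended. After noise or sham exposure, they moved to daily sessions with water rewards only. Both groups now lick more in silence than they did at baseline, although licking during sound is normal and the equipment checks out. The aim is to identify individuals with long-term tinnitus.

The likely cause is withdrawal of shock, which weakens suppression regardless of tinnitus. These scores cannot be judged against baseline.

Repeat with each rat's final training current and schedule maintained after exposure, shams included. Use the lowest effective one-second shock on at most half of silent licks, outside the first two seconds. Permit no more than two per preceding band and ten per session. Tinnitus-like licking can withstand this, though some relearning remains possible. Confirm the fix by checking that shams stay within their baseline cutoff throughout.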